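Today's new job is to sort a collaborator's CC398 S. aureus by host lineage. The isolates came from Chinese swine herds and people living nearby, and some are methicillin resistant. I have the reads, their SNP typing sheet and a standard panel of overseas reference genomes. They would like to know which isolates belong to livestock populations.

That panel won't be enough. China has an animal-adapted clade, pig MRSA included, that the canonical SNPs call human because it sits outside the classic livestock branch. I need Chinese animal genomes, susceptible isolates too, alongside local human genomes in my recombination-masked core tree.

I'll assign regional livestock ancestry where an isolate groups convincingly with those animals and its scn, chp and sak set is incomplete or absent. I'll also screen for tet(L) as supporting evidence, since searching only for tet(M) would steer me back to the classic lineage.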